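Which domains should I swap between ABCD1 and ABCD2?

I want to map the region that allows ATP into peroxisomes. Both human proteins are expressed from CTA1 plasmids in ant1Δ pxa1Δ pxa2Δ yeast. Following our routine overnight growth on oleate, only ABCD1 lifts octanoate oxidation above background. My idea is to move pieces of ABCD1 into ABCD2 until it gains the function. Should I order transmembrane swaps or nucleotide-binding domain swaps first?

Hold the order, because ABCD2 may already have that function. Your growth medium supplies oleoyl-CoA, which ABCD2 accepts readily and which appears to compete with ATP. ABCD1 escapes because it prefers longer chains. Your chimeras could therefore map fatty acid preference while seeming to map ATP transport.

Establish the parental activities again first. Preculture both strains and empty vector for at least 24 hours in selective 0.5% glucose, then grow them overnight at 28°C on 2% ethanol. Exclude all added fatty acids, including the oleate ester Tween 80. You sacrifice some induction, but octanoate oxidation stays measurable. Assay washed cells as before, against the vector strain grown alongside them.

Expect both parents to exceed background. If they do, you have no inactive recipient for a gain-of-function screen. Pursue swaps only if a reproducible difference remains on ethanol, and screen them on ethanol too.

The competition explanation comes from whole cells, so check whether adding oleate back reduces ABCD2's advantage. Oxidation also depends on CoA, so use a peroxisome-targeted ATeam sensor before attributing ATP transport to any domain.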